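Dear colleague,

Mandipropamid, a crop-protection chemical, can operate a plant hormone receptor whose binding pocket has been rebuilt for it. One might think the original hormone would now be ignored. At high doses it still produces a weak response, probably because the rebuilding leaves some of the old fit.

Inducible genes can disappoint in a similar way. Give plant cells an estradiol-controlled gene for making auxin, withhold the estradiol, and enough may be expressed to stimulate growth, so the untreated control is already dosed. Neither "insensitive" nor "uninduced" guarantees nothing will happen. I thought of both while reading your plan.

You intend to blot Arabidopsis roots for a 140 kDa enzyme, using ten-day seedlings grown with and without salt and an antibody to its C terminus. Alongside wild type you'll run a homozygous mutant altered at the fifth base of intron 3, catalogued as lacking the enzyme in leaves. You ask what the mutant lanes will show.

The catalogue's label rests on a subtle change examined in one setting, and partial function can surface in another. Your donor site, like the rebuilt pocket, may still be recognised. Your mutant, like the uninduced culture, would then be a low dose, and you might dismiss its band as an antibody artefact.

I can't be sure for your allele. However, the mouse GCN2 splice mutant Atchoum, described as lacking protein in macrophages, shows it in fibroblasts with and without UV. So plan on a band, perhaps weak, under both treatments. Obtain a validated deletion line and run its roots on the same membrane as the other two. A band shared by all three suggests cross-reactivity, while one absent only from the deletion indicates surviving enzyme. Count on a blank only once your mutant roots have matched a clean deletion lane.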